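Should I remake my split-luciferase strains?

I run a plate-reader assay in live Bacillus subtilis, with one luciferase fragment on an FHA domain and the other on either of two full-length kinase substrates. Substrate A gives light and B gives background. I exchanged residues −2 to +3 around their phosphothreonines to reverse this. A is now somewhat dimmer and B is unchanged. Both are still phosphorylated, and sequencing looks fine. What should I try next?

Keep the strains. Whatever the readout, the motif alone need not decide an FHA domain's partner in cells. A may provide another binding surface, or most of the reachable phosphothreonine. Predict both full-length phosphorylated complexes and find contacts outside the motif that only A makes. Mutate A's side, the domain's side, then both. Less light from each supports the contact if phosphorylation, protein levels and solubility hold steady. Also try domains with other peptide preferences, and suspect availability if all choose A. Neither explanation is firmly established, and grafting the surface onto B is unproven.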